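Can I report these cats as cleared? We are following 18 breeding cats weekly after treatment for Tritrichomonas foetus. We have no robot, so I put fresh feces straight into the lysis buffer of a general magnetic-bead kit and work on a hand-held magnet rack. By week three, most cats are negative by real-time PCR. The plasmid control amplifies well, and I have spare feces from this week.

Not yet. Beads can carry fecal inhibitors into nearly every extract, hiding light infections. Before lysis, shake 100 mg of feces with 1 mL of 2:1 chloroform:methanol in a hood, using resistant tubes. Centrifuge, discard both liquids, dry all solids at 40°C, and extract those. Lipids dissolve while DNA mostly stays behind, which can recover three to four cycles. Evidence is limited to one automated platform, so compare washed and unwashed known positives. Also spike control DNA into extract and water reactions, and dilute or repurify extracts that still delay it.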